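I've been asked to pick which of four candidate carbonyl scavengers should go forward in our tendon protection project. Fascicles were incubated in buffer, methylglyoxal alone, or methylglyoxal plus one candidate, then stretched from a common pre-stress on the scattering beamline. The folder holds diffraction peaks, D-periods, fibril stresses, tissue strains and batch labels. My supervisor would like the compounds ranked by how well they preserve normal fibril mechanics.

A ranking by yield strain could reward the wrong compound. Methylglyoxal can take 1–2 nm off the starting period, D₀, while native fibrils gain only about 2 nm up to yield. A candidate could leave fibrils starting short and yielding short, yet score a perfectly normal strain.

So my first table is D₀ for all six conditions. If the differences are negligible beside control extension, strain is usable. If they aren't, I'll plot stress against absolute D and score each compound on three distances from the buffer control.

The first is ΔD₀. The second is ΔD_yield, read at the tissue's 0.2% offset yield point, with two Gaussians fitted wherever a peak splits. The third is the difference in stiffness, measured as the steepest slope of smoothed fibril stress against D in MPa/nm.

I'll estimate these with batch as a factor and give confidence intervals. Percentage strain goes beside them, explained through Δextension = ΔD_yield − ΔD₀. The best candidate stays near control on all three, and I'll say so if the intervals cannot separate the leaders.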